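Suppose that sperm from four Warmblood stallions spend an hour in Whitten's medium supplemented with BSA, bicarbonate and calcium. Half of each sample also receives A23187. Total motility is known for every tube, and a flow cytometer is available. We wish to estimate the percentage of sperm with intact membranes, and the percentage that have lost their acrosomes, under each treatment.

Motile sperm agglutinate in this medium, whereas dead sperm mostly remain single. Let L be the live fraction and c the share of live cells caught in clumps. A singlet gate then gives:

Apparent viability = L(1 − c) / (1 − Lc).

For illustration, L = 0.8 and c = 0.7 yield about 55%. Dead sperm often lack acrosomes, so total acrosome reaction is inflated too. By immobilizing sperm, A23187 lowers c and can seem to improve survival.

Because c is unknown, we must bring it toward zero. Doing so injures membranes, so their status has to be recorded permanently beforehand.

The order follows. Stain with a fixable amine-reactive dye for 30 minutes, fix in 2% paraformaldehyde, and wash. Disperse with 1% Triton X-100 for 10 minutes, wash, and label with FITC-PSA in Accumax for 10 minutes before acquisition. Dye-dim cells were intact, and PSA-dim cells are reacted.

Finally, swimming requires an intact membrane, so L cannot fall below the motile fraction. A shortfall exceeding a few points calls for inspecting the suspension for surviving clumps.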